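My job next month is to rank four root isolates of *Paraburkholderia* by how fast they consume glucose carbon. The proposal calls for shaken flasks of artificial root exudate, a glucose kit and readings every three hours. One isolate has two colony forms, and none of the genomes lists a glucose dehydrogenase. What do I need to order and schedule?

The kit will tell me that glucose has gone, but I need to know whether its carbon has left the medium. Those genomes are little comfort. *Burkholderia pseudomallei* K96243 lacks the same annotation, yet in shaken RPMI with citrate it temporarily accumulates gluconate equal to roughly 30–90% of the glucose provided, depending on colony variant. I can't assume that carries over to root isolates in exudate, but it would spoil my ranking if it did.

So I need a pilot. I'll measure glucose, gluconate and 2-ketogluconate in fresh medium, around the halfway point of glucose loss, and just before exhaustion. Each isolate and colony form gets its own flask, since matching sugar curves can conceal very different amounts of gluconate.

Negligible acids would mean the kit is enough. Appreciable gluconate would mean following both compounds throughout, adding their molar concentrations and subtracting each total from the starting total. Should 2-ketogluconate appear, I'd try including it, without knowing how accurate that makes the answer.

I'll book proton NMR time for the pilot before buying kits.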